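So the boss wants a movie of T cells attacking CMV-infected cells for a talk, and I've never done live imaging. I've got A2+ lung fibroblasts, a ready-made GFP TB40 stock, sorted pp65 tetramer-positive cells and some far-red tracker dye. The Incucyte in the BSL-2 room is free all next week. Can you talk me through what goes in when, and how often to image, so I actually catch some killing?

I'd infect on Tuesday, add T cells to separate wells that day and on Wednesday, and image every 5 minutes, leaving time for a second attempt. The main risk is that CMV downregulates HLA-A2, so the greenest cells can be the hardest to kill. TB40 supplies less pp65 than AD169, and A2-restricted pp65 T cells first added on day two may miss it, even if it lacks US2 to US6. Results vary between labs and T cell lines, so compare timings and doses with yours.

Check your Incucyte's channels first, because the standard red channel may see far-red dye poorly. Unlabelled T cells are still easy to spot in phase.

On Monday, seed 5,000 to 8,000 fibroblasts per well in a flat-bottomed 96-well plate, aiming for about 60% confluence, with spare wells for the repeat. Let the T cells recover in IL-2 if they are freshly sorted or thawed.

On Tuesday, infect at MOIs of about 1 and 3, replacing the medium after two hours. Plan triplicates of infected cells with and without T cells, uninfected cells with T cells, and infected and uninfected cells to be peptide-pulsed as your insurance. Label the T cells with about 0.5 µM dye for 20 minutes at 37°C without serum, then wash. After the medium change, add them to the first set at 2:1 and 5:1 in 200 µL, ideally in low-riboflavin imaging medium with serum to reduce green background.

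Pop any bubbles and let the plate warm in the Incucyte for 20 to 30 minutes to clear condensation. Use 20x with two fields per well for 48 hours, trimming the well count if scans won't comfortably fit the interval.

On Wednesday, check for GFP. It should be visible by now unless it is tied to a late gene, which needs another day or two. Pulse the insurance wells with your tetramer's pp65 peptide at 1 µg/mL for an hour and wash. Add freshly labelled T cells to these and the second set.

Look for a T cell attaching, followed by the target blebbing and losing GFP, though early targets may die before turning green. CMV itself rounds cells, so compare against the wells without T cells.

If only pulsed targets die, infect the spares on Thursday at a higher MOI, or with AD169 if you can borrow some, and add T cells within six hours to catch incoming pp65. If you show the pulsed movie, label it as such.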